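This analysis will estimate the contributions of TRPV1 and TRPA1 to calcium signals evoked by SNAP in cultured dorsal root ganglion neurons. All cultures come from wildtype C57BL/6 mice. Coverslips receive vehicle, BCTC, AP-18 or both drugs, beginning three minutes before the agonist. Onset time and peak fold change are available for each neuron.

We will compare each drug with vehicle and attribute the lost responses to the inhibited channel. That reading can mislead after genetic deletion of TRPV1, which may also disable TRPA1 responses to SNAP. Our neurons have both genes and undergo only minutes of blockade, so no restoration experiment is needed.

We will summarize fast and slow responder fractions and amplitudes per mouse. Because findings on the channels' interdependence vary among laboratories, we will check in the same recordings that slow responses persist under BCTC.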